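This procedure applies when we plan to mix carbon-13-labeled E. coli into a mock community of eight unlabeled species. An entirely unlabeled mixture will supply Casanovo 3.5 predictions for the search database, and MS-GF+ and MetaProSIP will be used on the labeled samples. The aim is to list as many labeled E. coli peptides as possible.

Keep only predictions scoring above 0.99 before you search.

1. Apply the cutoff while building the database. In looser databases, same-mass variants outscore E. coli reference peptides and capture their spectra.
2. Run MS-GF+ at a 1% spectrum-level false discovery rate. This threshold screens the winning matches but does not reinstate displaced ones, so it cannot replace step 1.
3. Run MetaProSIP and count labeled peptides matching the reference. Some found at 0.95 will disappear, but expect about a tenth more overall, so accept those losses.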